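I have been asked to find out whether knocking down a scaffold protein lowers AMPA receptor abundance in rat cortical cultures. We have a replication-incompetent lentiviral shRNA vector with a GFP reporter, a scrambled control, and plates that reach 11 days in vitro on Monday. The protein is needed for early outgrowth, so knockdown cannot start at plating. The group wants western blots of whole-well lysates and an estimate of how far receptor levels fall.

What catches my attention is the age at transduction. By day 11, neurons are building a hyaluronan-rich matrix whose pores can be smaller than the vector. Vector alone would probably miss neurons that could otherwise be transduced, and their normal protein would dilute the knockdown in my lysates. Polybrene is toxic to neurons, so I will loosen the matrix enzymatically.

On Monday I will dissolve fresh bovine testicular hyaluronidase in complete medium at 90 U/mL, three times my final 30 U/mL. The milligrams to weigh are the units I need divided by the lot's U/mg. For a 450 µL well, I will leave 300 µL of conditioned medium minus the vector volume, add 150 µL of warm stock, add the vector, and rock gently. There is no preincubation or wash. Both must stay on for at least 48 hours, after which I will resume changing a third of the medium twice weekly.

Sister wells will get 0, 10 and 30 U/mL. After seven days I will count GFP-positive cells among NeuN-positive cells, because total counts would include glia. At the top dose I am hoping to reach roughly another fifth of the neurons. I do not expect extra death, but will check with propidium iodide and Hoechst on days three and seven after treatment. I will not raise the dose, since 100 U/mL can injure young cultures and 300 U/mL kills most cells.

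Hyaluronan affects synapses and neurites, so the scrambled wells need identical treatment. I will also compare receptor levels and morphology with and without enzyme, and reduce or drop it if they shift. The evidence is thin, fine morphology is untested, and the benefit declines with age, so slipping past day 12 would mean rechecking efficacy and safety. If the project comes to require intact perineuronal nets, this approach is out.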